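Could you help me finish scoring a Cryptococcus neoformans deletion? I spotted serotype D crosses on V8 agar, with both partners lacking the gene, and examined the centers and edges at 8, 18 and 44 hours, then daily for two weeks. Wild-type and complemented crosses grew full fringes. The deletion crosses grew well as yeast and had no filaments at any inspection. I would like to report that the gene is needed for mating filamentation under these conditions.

Go ahead, because ordinary spots are adequate for a complete block. Trouble arises when a fringe is merely thin. A cross lacking a repressor can filament by about 8 hours yet look weak later, so direction must then come from onset and the sparse interior of a diluted spread. You looked early, included the centers, and never saw filaments, so no early burst is being misread.

Photograph all three crosses together and state the conditions. Reports of that reversal vary between labs, so test it yourself if a future mutant filaments weakly.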